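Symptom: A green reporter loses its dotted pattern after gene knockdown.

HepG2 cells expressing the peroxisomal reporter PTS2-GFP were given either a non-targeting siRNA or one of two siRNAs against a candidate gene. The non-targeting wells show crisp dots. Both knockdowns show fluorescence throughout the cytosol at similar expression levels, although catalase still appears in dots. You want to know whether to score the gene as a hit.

Dismissing this pattern as a quirk of cultured liver cells would throw away a reasonable hit. Diffuse PTS2-GFP with punctate catalase is expected without any treatment in the SV40 large T-immortalized IHH line, which lacks the import receptor PEX7. These cells are HepG2, and their control wells show that PTS2 import works. Score the plate as usual. With the labels hidden, count the fraction of GFP-positive cells showing diffuse signal, and compare each knockdown with the non-targeting control. If the increase repeats, record a hit for impaired PTS2 import.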